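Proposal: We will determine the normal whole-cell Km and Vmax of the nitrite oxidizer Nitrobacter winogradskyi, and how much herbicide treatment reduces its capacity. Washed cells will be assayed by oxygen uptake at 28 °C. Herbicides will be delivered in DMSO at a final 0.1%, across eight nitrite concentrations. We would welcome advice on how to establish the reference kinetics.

Review: The obvious reference, a vehicle control, would itself be chemically treated. If a comparator produces some of the response, that portion vanishes from the comparison. This happens when bacterial capture of non-infectious particles is measured against particles lacking the target protein: the blanks stick too, probably through sugars, and capture is understated. Here a solvent-slowed reference would understate normal capacity and the total loss on treatment.

There are grounds for suspicion. In ammonia oxidizers, 0.1% DMSO can lower both apparent Km and Vmax by about 10% to a third without impairing growth, apparently more in Nitrosospira multiformis than in Nitrosomonas europaea. Even there, findings are mixed and the cause unknown, so Nitrobacter needs its own test.

Please split four independent cultures between solvent-free medium and 0.1% DMSO, and run saturating curves. Calculate paired ratios and 95% intervals for each constant. Keep solvent-only controls for the herbicide comparisons, but report normal kinetics from the solvent-free curves.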